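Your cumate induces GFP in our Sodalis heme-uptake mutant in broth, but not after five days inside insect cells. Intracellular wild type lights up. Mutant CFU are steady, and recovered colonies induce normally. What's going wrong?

My best bet is that the mutant is alive but too starved of heme inside cells to make much protein. Steady CFU show survival rather than growth, and colonies have recovered on the plate before you retest them. The glowing wild type shows that cumate gets in, while normal induction after recovery argues against a lost or broken reporter.

The quickest test is to add cumate on day one and day five in parallel wells, reading each 24 hours later alongside wild type. Early induction that later fails fits depletion of heme reserves. Complementing the uptake gene should restore the signal. Extra hemin may not, because the mutant cannot import it normally.

Two other possibilities are worth checking in those wells. There may simply be too few mutant bacteria to see, so locate them by antibody or FISH and compare GFP per bacterium. Alternatively, the mutant may sit in an acidic compartment that quenches GFP. If signal returns after fixation and permeabilization in neutral buffer, switch to mCherry.

If it remains unclear, measure gfp RNA against a bacterial housekeeping transcript, with and without cumate. Normal induction points to translation or fluorescence as the block. If you only need to track the mutant, preinduce in broth and keep cumate present throughout, or rely on staining. More cumate is unlikely to help.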